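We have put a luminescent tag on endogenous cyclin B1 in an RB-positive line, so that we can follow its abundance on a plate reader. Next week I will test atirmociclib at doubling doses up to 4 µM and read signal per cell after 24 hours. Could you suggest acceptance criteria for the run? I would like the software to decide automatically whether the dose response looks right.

The usual rule demands a steady fall to a plateau, but it could reject a valid plate. Atirmociclib's wider CDK profile suggests that a few micromolar may reach CDK1 or CDK2, stalling cells in G2/M with abundant cyclin B1. Allow a trough followed by partial recovery, and locate the turn with replicates. Since this mechanism is unproven, check DNA content and growth at matching doses, and include RB-deficient cells. If G2/M rises while growth stays blocked, or those cells respond substantially, flag that dose as probably acting beyond CDK4.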